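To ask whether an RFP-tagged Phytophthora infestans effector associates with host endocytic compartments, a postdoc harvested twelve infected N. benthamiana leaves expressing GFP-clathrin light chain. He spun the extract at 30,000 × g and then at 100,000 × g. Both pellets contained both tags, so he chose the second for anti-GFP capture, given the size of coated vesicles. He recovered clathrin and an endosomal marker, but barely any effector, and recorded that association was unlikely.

That conclusion is premature, because he never captured from the 30,000 × g pellet, where most recoverable association is expected. Plant vesicles probably keep enough clathrin on reaching early endosomes for the bait to retrieve these larger structures. Effector in the faster pellet may instead travel in other vesicles, perhaps from the pathogen. Neither his crude bands nor his endosomal marker can identify the better fraction.

He should repeat the work as follows.

1. Express the clathrin bait and GFP-tagged Ara6 in separate leaves. Inoculate densely and collect after three to four days, since few vesicles carry effector.
2. Grind without detergent and clear the debris. Collect the 30,000 × g pellet, then spin its supernatant at 100,000 × g.
3. Resuspend both in detergent-free buffer and give each its own anti-GFP beads. If material is scarce, the slower pellet comes first.
4. Load eluates from equal leaf mass. Select the fraction using total effector and the ratio of effector to captured bait.

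Four controls make a positive result credible. A similarly tagged secreted protein that remains outside host cells should be missing from eluates, even if it pellets. Endoplasmic reticulum, Golgi and chloroplast markers should disappear on capture, although they survive pelleting and sucrose gradients. Effector expressed in the host cytoplasm without its signal peptide should co-precipitate with a known partner but neither bait, arguing against direct binding. Finally, fluorescent puncta should stain with FM4-64 and disperse in Triton X-100 while bait protein remains, showing that they are membranous.

Support for favouring the slower pellet is largely qualitative and covers few effectors in this one host and pathogen pair, so he should retain the comparison for his protein. Even a clean result shows only association. Claiming that the effector is inside would require further evidence, such as protease protection.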